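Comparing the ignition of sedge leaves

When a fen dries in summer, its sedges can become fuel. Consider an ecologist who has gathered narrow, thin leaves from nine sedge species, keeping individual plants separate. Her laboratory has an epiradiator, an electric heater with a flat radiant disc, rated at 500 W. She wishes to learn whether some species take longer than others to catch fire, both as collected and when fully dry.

An ignition delay is informative only when it is appreciably longer than the act of loading the sample. Fine leaves have little mass for their surface area, and on the disc itself they can ignite at once. Species differences then vanish into the uncertainty of placement, which replication and high-speed filming do little to remedy. The heating must be made less intense.

To achieve this, the sample rests on 2-mm wire mesh approximately 1 cm above the disc. A thermocouple at the bare mesh should register 370–400 °C in air rising steadily at 0.1 m/s. A standard load is 0.2 g of 2-cm segments, which balances unreliable ignition in small samples against the influence of pile height in large ones. Fine leaves treated in this way can be expected to flame after a few seconds.

Support for these conditions is narrow and concerns grasses, so a pilot is essential. The driest, thinnest sedge should give a delay well beyond placement time, while the wettest, thickest should still produce a flame. Instant ignition calls for a higher mesh, and smouldering for a lower one. The geometry is then held constant, and the pilot variance sets the replication.

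Each plant is tested fresh, after no more than 48 hours in a sealed container, and dry, after at least 48 hours at 70 °C. Runs are filmed, with 25 frames per second normally adequate. Three quantities follow:

Delay = frames from placement to first flame/frame rate

Moisture content = (fresh mass − dry mass)/dry mass

Moisture effect = fresh delay − dry delay

The finished data should show no accumulation near the timing limit. Even then, the order of fresh samples may chiefly express their moisture at collection. Comparisons between laboratories require matching position, temperature and ignition source, since a pilot flame may shorten delays. The burning behaviour of intact plants must be measured separately.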